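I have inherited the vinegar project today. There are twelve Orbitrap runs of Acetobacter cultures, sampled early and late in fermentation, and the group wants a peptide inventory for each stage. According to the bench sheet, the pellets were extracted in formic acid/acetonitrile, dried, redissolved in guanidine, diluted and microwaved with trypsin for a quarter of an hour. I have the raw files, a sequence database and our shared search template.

That quarter of an hour matters more than anything else on the sheet. Trypsin probably left many sites uncut, so long peptides could make up most of these samples. Our template allows two missed cleavages. A peptide with four would never become a candidate, and the report would give me no hint that it existed.

I need a view that does not depend on identifications. I will export m/z and charge for every fragmented precursor and plot M = z × (m/z − 1.0073). A thorough digest should put the great majority below 3,000 Da. If something like half lie above that, I will suspect incomplete cleavage. High charges would support the suspicion, although a mean near 3+ would not dispel it.

My starting search will allow five missed cleavages and masses up to about 6,000 Da. I must also widen the length and charge ranges to cover what was fragmented, or those filters will discard the same peptides.

Next I will take an early run and a late run and search each at two, three, four and five, keeping the false discovery rate at 1% and everything else fixed. If the count is still growing at five, I will go further. The lowest setting near the plateau then applies to all twelve files. I expect two to three times the peptides that the template would find, which easily justifies the larger search space.

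Before trusting the additions, I will confirm that they contain the extra uncut sites and score well clear of the decoys. I will also open several isotope envelopes, since heavy ions are more easily assigned the wrong charge.

My expectation rests on experience with few species, so these searches must settle the gain for Acetobacter, and proteins may increase less than peptides. If the gain is large, I will suggest improving the digest. Sixty minutes at 50°C is an untested option that we could assess with the same mass plot.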